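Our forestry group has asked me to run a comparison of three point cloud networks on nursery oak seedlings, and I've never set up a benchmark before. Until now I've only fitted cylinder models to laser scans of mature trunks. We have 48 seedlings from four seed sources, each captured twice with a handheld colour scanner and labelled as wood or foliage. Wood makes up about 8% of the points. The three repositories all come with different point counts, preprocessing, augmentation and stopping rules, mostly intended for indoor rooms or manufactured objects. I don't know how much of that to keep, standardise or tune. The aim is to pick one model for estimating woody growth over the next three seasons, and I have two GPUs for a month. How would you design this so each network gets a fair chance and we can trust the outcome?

I'd standardise the data, evaluation and tuning budget, but let each network keep its own optimiser and schedule as a starting point.

- Use four folds of 12 seedlings, balanced by seed source, with both scans of each seedling kept together. In each round, test on one fold and reserve eight of the other 36 seedlings for tuning.
- Give every network the same colour inputs, normals and point spacing, ideally under half the thinnest stem diameter. Let point counts differ through cropping, rescale neighbourhood radii to seedlings, and preserve real dimensions.
- Share the basic augmentation (vertical-axis rotation, 10% scaling, colour jitter) and loss (cross-entropy plus Dice).
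- Tune coordinate jitter per network, trying standard deviations of 0, 2, 4, 8 and 12% of seedling height. Apply it only in training, unclipped, after computing normals. With so few plants, even shape-destroying jitter can help, probably by discouraging memorised positions, though it may hurt some architectures.
- Allow about eight trials per network per fold, mainly varying learning rate and crop size, plus four for jitter. Stop when validation wood intersection over union (IoU) plateaus, then repeat the best settings with three random seeds.
- Score wood IoU on full-resolution clouds, since calling everything foliage gives 92% accuracy. Bootstrap the paired differences by seedling.

That makes about 180 runs, or 15 days at four hours each on two GPUs, leaving time for setup and analysis.

Choose the winner by fitting your cylinders to predicted and hand-labelled wood, comparing volume bias and repeat-scan differences against expected seasonal growth. Check some stems with callipers too, because scanners often inflate thin ones. If the networks tie, take the easiest to maintain.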